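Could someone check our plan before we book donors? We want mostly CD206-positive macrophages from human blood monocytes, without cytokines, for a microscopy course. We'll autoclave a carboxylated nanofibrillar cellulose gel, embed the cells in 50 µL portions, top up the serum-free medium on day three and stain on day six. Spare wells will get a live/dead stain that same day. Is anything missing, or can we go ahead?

Best answer: The first worry with embedded cells is usually unnoticed death, but you're measuring survival directly at the endpoint.

What catches my eye is that you've removed the soluble signals and left a support material to do their job. Once that happens, its exact surface chemistry becomes part of the treatment, and products sold as close relatives may have very different effects. Your fibrils carry carboxylate, the common commercial choice. Expect something like four positive cells in ten, so your students would mostly be looking at negative ones, and might decide that cytokines are indispensable.

Change the gel before booking. Negative charge alone doesn't predict induction: for similar stiffness and substitution, phosphate yields about eight positive cells in ten, twice what carboxylate does and around three times what sulfate does. I can't give you a mechanism, as none is established. The donor evidence is also small, so rehearse once with unstimulated and M-CSF/IL-4 controls.

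Ask for 0.5% phosphorylated wood nanofibrils at roughly 0.84 mmol/g phosphate. After autoclaving, combine 475 µL with 25 µL of 10× PBS, and fold in only 25 µL of concentrated cells, which leaves the gel barely diluted.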